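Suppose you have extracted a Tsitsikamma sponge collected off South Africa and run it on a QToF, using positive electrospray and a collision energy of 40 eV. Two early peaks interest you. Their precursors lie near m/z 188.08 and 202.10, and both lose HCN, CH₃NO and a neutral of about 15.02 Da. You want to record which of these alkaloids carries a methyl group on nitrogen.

Most of us would read the 15.02 loss as a departing methyl group and call both compounds methylated, but this family gives that loss even when there is no methyl to begin with. Makaluvamine I has none, and it loses both •CH₃ and CH₄. Its core seems to rearrange, by a mechanism nobody has established. Better resolution won't rescue you, because the same atoms leave either way.

So correct your masses against known compounds, and then establish the class. Here, HCN and CH₃NO losses point to unbranched makaluvamines. Now count carbons. The unmethylated protonated core is calculated at 188.0818, so your lighter compound is putatively unmethylated if its fragments agree. Add CH₂, 14.0157, and you reach 202.0975. Do the heavier compound's core fragments move up by that amount too? If so, and no other substituent explains it, call it putative N-methyl.

The evidence behind this comes from one instrument at one energy, so try it on authentic makaluvamines I and A. To say which nitrogen is methylated, match a standard's retention time and spectrum, or get NMR data.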